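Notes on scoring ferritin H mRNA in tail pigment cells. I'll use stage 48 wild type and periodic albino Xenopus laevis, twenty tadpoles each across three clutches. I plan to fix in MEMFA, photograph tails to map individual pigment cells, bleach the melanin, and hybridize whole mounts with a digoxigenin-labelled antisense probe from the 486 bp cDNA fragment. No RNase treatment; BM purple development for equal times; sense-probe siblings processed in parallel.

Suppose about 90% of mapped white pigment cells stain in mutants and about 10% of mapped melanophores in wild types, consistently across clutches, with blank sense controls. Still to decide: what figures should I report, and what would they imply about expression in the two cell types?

Let's start with what we are counting. We identify each cell in a photograph before its pigment disappears, then ask whether that position turns purple. Unstained cells therefore stay in the denominator, and we do not rely on the stain to tell us the cell type.

Could we be missing signal in melanophores? Melanin can hide BM purple, but we bleach it away, and any substantial remainder would be visible. Peroxide could also damage RNA, but to create this contrast it would have to erase the signal in about eight of every nine otherwise positive melanophores. Bleaching fixed Xenopus before hybridization is routine and generally preserves detection, so with both genotypes treated alike, that is unlikely.

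Could the white cells be falsely positive? Trapped probe, endogenous phosphatase or reflecting platelets mistaken for stain should also show up in the sense siblings, which are blank. Omitting RNase leaves some room for antisense binding to related transcripts, which the sense probe cannot test. However, a 486 base probe under stringent washes should discriminate well against all but very close ferritin H copies, so this is an unlikely source of a 90% versus 10% split.

We can report the figures as observed: about 90% of mapped mutant white pigment cells and about 10% of mapped wild type melanophores were positive, a difference of about 80 percentage points. We should give the positive and total cell counts, with percentages per tadpole and clutch, alongside matched photographs and sense controls. These imply that ferritin H mRNA is detectable much more often, and is most likely more abundant, in white pigment cells at stage 48. The ninefold ratio describes the frequency of staining rather than transcript amount, and unstained melanophores may express below the detection threshold. Because the two cell types come from different genotypes, we should name both cell type and genotype in the conclusion.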